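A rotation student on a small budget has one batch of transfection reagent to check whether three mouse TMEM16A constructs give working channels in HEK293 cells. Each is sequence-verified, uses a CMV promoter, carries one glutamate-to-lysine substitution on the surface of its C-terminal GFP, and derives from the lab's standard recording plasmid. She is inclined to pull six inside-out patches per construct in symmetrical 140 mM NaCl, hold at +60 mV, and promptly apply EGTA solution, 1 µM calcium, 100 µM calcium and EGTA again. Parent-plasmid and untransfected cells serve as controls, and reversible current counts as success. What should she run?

A single glutamate-to-lysine change on the GFP surface is unlikely to disable TMEM16A. It adds two units of positive charge to a tag outside the pore and the membrane-embedded calcium sites. That could slightly alter the tag's brightness or its attraction to anionic lipids, but neither should erase the current, and sequence verification makes an unintended channel mutation improbable.

The solutions deserve more thought. Besides opening the channel, 100 µM calcium promotes rundown in excised patches, which could make a working construct look weak. Prompt application, with 1 µM first, limits that risk, and 1 µM at +60 mV should already give substantial activation. High calcium can also recruit endogenous conductances, including TMEM16F and cation channels that symmetrical NaCl would not distinguish from a chloride current. These should generally be much smaller than overexpressed TMEM16A, particularly at 1 µM, and the untransfected patches will show their size. EGTA releases protons when it binds calcium, but ordinary pH adjustment handles this, and a badly made solution would also affect the parent construct.

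A deteriorating seal could mimic activation, although leak would not disappear on returning to EGTA. Conversely, a patch that closes into a vesicle or comes from a poorly expressing cell could be silent. With CMV-driven expression, GFP to guide cell choice and six patches per construct, repeated false negatives seem unlikely. Six patches would be thin support for subtle differences in calcium sensitivity or expression, but the question is only whether the channels work.

She should run the experiment as proposed. A construct passes if calcium evokes a current clearly above that of untransfected patches and the current reverses in EGTA, and all three will probably do so.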